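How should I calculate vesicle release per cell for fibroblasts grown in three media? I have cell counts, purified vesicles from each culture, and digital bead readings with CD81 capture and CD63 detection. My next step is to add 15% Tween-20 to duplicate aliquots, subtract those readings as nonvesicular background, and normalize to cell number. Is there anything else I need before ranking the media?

That subtraction could give negative release. Tween-20 can increase the signal two- to threefold, probably by making extra fragments that bear both markers. Instead, sonicate detergent-free duplicates for about 20 minutes, keeping them cool. At equal input, (sonicated − blank)/(untreated − blank) should approach zero. The evidence is limited and comes from plasma vesicles, so try 0, 5, 10, 20 and 30 minutes on yours, choosing the earliest plateau near blank. Then convert both readings to concentrations, subtract sonicated from untreated, scale to the whole harvest, and divide by cell number.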